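This method is for comparing membrane tension by Flipper-TR fluorescence lifetime imaging when a response is too brief or awkward to image live. Treating the probe as live-only overlooks a usable signal. In suspended MCF-7 breast cancer cells stained alive and fixed in paraformaldehyde, both compression and hypoosmotic shock give longer lifetimes than in identically fixed controls. Timing matters: the rise is roughly a tenth when cells are fixed about a minute after microfluidic compression, and is gone if fixation waits another ten minutes.

The longer lifetime probably reflects lipid packing altered by tension at the time of fixation. Crosslinked proteins might hold that packing in place, but fixative could instead act differently on swollen or porated cells, creating differences that do not match their live tension.

First check the approach in your own cells. Split live-stained cells between 1× and 0.5× phosphate-buffered saline (PBS; about 274 and 137 mOsm/L), then image half of each live and fix the other half at the same time point. If the hypoosmotic cells read higher both live and fixed, timed fixation is the first thing to try.

One way to do it is to stain live cells with 1 µM Flipper-TR for 40 minutes at 37 °C. Fix separate aliquots untreated, 1 minute after perturbation, and 10 minutes later to look for recovery. Include the osmotic pair as a positive control. Give every group 4% paraformaldehyde for 15 minutes at room temperature, then rinse twice with PBS. Settle the cells on poly-L-lysine and image the membrane at the equator. Fit a double-exponential decay and report the lifetime component carrying most photons.

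Express results relative to identically fixed controls. The osmotic pair shows which way swelling shifts the fixed lifetime but does not calibrate absolute tension. Avoid converting fixed lifetimes with a live-cell calibration.

For other cell lines, adherent cells or tension decreases, run the live and fixed comparison under those conditions before committing to a large experiment. As cheap precautions, stain before fixing, keep to paraformaldehyde, skip permeabilization and image soon afterward.

Live imaging remains the right choice for following one cell over time, for calibrated tension values, or when fixed controls fail to track live ones. Otherwise, once the check passes, default to staining live, fixing within about a minute of the stimulus and comparing with identically fixed controls.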